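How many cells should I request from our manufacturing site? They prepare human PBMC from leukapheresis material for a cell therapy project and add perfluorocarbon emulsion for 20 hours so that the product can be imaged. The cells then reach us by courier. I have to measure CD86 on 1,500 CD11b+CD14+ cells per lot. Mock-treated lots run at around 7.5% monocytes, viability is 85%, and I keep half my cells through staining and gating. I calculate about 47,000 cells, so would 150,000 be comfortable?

Best answer: Multiply your monocyte frequency by 0.05 before calculating anything else. Overnight perfluorocarbon labeling can reduce the measured CD11b+CD14+ share about 8- to 17-fold, which overwhelms your threefold cushion. This can happen with ultra-low-attachment flasks and gentle scraping, while viability, label uptake and T cell stimulation all look fine.

First, make sure that your 7.5% comes from cells cultured, harvested and shipped just like the product. Multiplying it by 0.06–0.12 predicts 0.45–0.9% after labeling, and using 0.05 gives you a little room below that.

You then need 1,500 / (0.075 × 0.05) = 400,000 live events. Allowing for dead cells and handling gives 400,000 / (0.85 × 0.5), or about 940,000 cells to stain. Request at least a million per tube, and tell the instrument to stop at 1,500 monocytes. Your proposed 150,000 cells might deliver only about 240.

Next, have the site split material from several donors into labeled and unlabeled cultures and send both by the usual courier. The size of the drop is not well established, so your own ratios should take over. Divide each labeled frequency by its control, and replace 0.05 with something slightly below the smallest result.

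Finally, check monocyte recovery in its own right by comparing absolute yields. Ask the site to inspect the emptied flasks and collect an extra cold EDTA rinse for staining. Add CD33 or CD64 with HLA-DR to your panel. Monocytes on the plastic point to adherence, whereas normal numbers with dim CD14 point to marker loss. Neither explanation is proven, and there is no validated harvesting fix.

If cells really are missing, a longer acquisition will sharpen your CD86 estimate, but it may describe an atypical remnant of the monocytes. Don't carry this correction over to your lymphocyte, total CD11b+ or CD11b+CD16+ gates.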